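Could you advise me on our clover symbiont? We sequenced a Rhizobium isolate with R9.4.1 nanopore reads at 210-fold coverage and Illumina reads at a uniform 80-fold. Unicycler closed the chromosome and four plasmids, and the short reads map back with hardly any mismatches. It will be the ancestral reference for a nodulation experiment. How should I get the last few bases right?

Run medaka once with your basecaller's model, then four rounds of NextPolish with the Illumina reads. Clean mapping can hide mistakes in repeats, which long reads are better placed to fix. Medaka will push the error count from tens into the thousands, but carry on, since these are mostly homopolymer indels that NextPolish removes. Expect to end with a handful, where short reads alone would leave dozens. This is unconfirmed for Rhizobium, so also finish a version without medaka and check the differing sites against both read sets.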